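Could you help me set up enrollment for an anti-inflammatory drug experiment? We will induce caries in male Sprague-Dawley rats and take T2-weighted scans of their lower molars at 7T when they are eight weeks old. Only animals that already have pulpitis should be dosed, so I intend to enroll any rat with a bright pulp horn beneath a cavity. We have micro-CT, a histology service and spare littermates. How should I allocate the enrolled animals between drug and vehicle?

Change the entry rule before you allocate anyone. At this age, almost every sound molar has bright horns without inflammatory cells. Horns under moderate caries look much the same but do contain some, so your rule cannot tell you who has pulpitis.

First, classify lesions on micro-CT as middle-third dentin, inner-third dentin or exposed. Then scan caries-free littermates with exactly the same MRI settings. Enroll rats with an unexposed inner-third lesion whose brightness spreads through the coronal pulp well beyond that of the littermates. That pattern can be read as inflammation. The comparison is practical, but it is made by eye and its accuracy has not been established.

Keep exposed teeth as a separate group. Pulp darkens around an exposure where inflammatory cells are dense, which you could mistake for a drug response. If early pulpitis interests you, add a group defined by moderate lesions and assess it in tissue sections.

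Randomize the qualifying rats between drug and vehicle, and make CD43 and CD68 histology your measure of severity.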